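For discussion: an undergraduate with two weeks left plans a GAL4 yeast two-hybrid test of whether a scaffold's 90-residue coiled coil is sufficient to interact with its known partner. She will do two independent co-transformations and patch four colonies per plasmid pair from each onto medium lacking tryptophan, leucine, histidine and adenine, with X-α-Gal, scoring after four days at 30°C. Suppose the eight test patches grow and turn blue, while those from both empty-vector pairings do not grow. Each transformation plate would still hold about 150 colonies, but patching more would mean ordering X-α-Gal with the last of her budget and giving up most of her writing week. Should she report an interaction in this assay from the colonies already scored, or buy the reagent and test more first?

Let's ask what could make those eight patches misleading, and whether more patches would expose it. The first candidate is autoactivation, a reasonable worry with a coiled coil fused to part of GAL4. But neither empty-vector pairing grows, so neither construct drives the selection alone. Leaky HIS3 expression is also a poor explanation, because we have demanded adenine independence as well, and the controls fail on the same medium. The blue color adds agreement from a further reporter.

Could we have picked rare mutants that switch on the reporters by themselves? That might explain one colony, but hardly all eight from two independent co-transformations, picked before any selection for interaction. Plasmid copy number varies between colonies too, and a mixture of positive and negative patches would give us a reason to sample further. Here we have no disagreement to resolve.

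It may still feel thin to score four colonies when about 150 remain on each plate. However, those colonies received the same two plasmids, so they are further copies of the same test. We are asking whether this pair reproducibly activates the reporters, and the fraction of the plate we sampled has little bearing on that. The second transformation has already supplied the more useful replication.

Finally, coiled coils can bind promiscuously, and a yeast protein could bridge the two fusions. Those possibilities limit what any two-hybrid result says about specificity or direct binding, but they would apply equally to every remaining colony. We could spend her budget and her writing week and be no wiser about either, and her proposed claim concerns only an interaction in this assay.

She should report that the 90-residue coiled coil is sufficient to interact with its partner in the GAL4 two-hybrid assay, with eight of eight colonies positive across two independent co-transformations and both empty-vector controls negative. We can be highly confident in that reading, so she can leave the reagent unordered and start writing.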